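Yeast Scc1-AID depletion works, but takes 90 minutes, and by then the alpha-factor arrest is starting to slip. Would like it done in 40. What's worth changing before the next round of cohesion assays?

My first change would be the receptor and ligand, if you are still on wild-type OsTIR1. Use OsTIR1(F74G) on the moderate ADH1 promoter, with 0.5 µM 5-adamantyl-IAA or 1 to 5 µM 5-Ph-IAA. Forty minutes is a realistic goal. ADH1 generally supplies enough of this receptor, and the very strong GPD (TDH3) promoter can increase leaky degradation and even leave more target behind. If you already use GPD, compare it with ADH1, since the best level for a scarce protein like Scc1 is uncertain. If leak is a problem, induce the receptor with estradiol or galactose about an hour before auxin.

Before making strains, spend an afternoon on the ligand. Compare your current treatment with freshly dissolved IAA at 0.5 and 1 mM, blotting at 0, 20, 40 and 60 minutes. If you use NAA, switch to IAA. Uptake is better in acidic medium, so include a culture at about pH 5.5, and work at 30 °C if the strain allows. If none of this helps, change the receptor, and after that try another degron, such as mIAA7 or 3xmAID.

You can also buy time on the arrest. Slippage usually comes from Bar1 destroying the pheromone, and a bar1 deletion strain will hold for about three hours in 50 to 100 ng/ml alpha-factor. Release it by washing into medium with 50 to 100 µg/ml pronase. For BAR1 cells, start near OD600 0.2 with 5 µg/ml and redose every 45 to 60 minutes.

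The easiest saving may be in the schedule. Scc1 is scarce in alpha-factor, having been cleaved in anaphase, and is mostly made again in late G1. If you want S phase without cohesin, add auxin for the last 30 to 45 minutes of the arrest and keep it in the washes and release medium. Then judge depletion 30 to 45 minutes after release against a vehicle control. If you are testing cohesion maintenance instead, deplete in nocodazole at 15 µg/ml or in a Cdc20 shutoff arrest.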